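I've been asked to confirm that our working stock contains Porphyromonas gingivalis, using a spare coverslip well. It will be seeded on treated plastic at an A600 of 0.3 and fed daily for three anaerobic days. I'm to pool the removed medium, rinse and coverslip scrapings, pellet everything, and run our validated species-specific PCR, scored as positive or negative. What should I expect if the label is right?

That is a strong start, and processes driven past their optimum give back less. I'm reminded of fly salivary glands, where a hotter shock to induce cyclin E synchronises DNA replication less well, probably through uneven recovery. Here, for reasons nobody has established, a dense inoculum can leave little biofilm, whereas 0.01 establishes well. This coverslip may indeed end up almost bare.

Could that turn my answer negative? It could only do so if unattached cells were thrown away, and I'm keeping every fraction. Attached or floating, they reach the same pellet. The inoculum alone holds far more DNA than the PCR needs.

I expect a positive, and I'll leave the density at 0.3. I'll run the usual PCR controls and report whether the species is present.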